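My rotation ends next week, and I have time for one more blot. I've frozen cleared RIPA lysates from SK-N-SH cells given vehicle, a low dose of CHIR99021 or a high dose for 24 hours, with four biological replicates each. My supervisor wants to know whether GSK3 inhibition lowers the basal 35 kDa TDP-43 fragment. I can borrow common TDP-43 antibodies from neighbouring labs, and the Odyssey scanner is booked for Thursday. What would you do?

Most people would borrow Proteintech 10782-2-AP, a well-cited polyclonal raised against a region that the fragment partly shares. In unstressed cells, though, it may give you a handsome 43 kDa band and no usable fragment, concealing a reduction of over half. Ask for Abcam ab57105 instead.

1. Run all twelve samples on one 4–12% gel and use a wet PVDF transfer.
2. On Wednesday, block and leave the membrane in ab57105 at 1:1,000 and 4°C overnight. Add near-infrared anti-mouse secondary on Thursday.
3. Collect one scan with full-length protein unsaturated and a brighter view for the fragment. The fragment itself must be unsaturated and clear of its neighbour's glow.
4. Judge whether the vehicle fragment could more than halve and still stand above background. Not every lab finds this antibody better, so don't skip this. If it fails, call the blot inconclusive and suspect detection.
5. Report background-corrected fragment/full-length, fragment/loading control and full-length/loading control as fractions of vehicle.

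If both fragment ratios fall, you have evidence for less soluble fragment, though its cause remains open.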